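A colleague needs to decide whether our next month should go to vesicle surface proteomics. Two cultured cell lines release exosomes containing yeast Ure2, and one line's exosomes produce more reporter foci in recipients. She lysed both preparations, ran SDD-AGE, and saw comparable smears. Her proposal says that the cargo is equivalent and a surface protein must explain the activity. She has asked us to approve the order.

An SDD-AGE smear represents only assemblies that survive SDS, with small oligomers poorly separated. Her cargoes could therefore differ substantially, and the order should wait until she compares them by cross-linking ahead of detergent.

She should match unlysed exosomes for Ure2 in PBS and expose them to fresh glutaraldehyde at 0.005% for 15 minutes at 37°C. Each 15 µL reaction is quenched with 1 µL of 1 M Tris-HCl, pH 8, before SDS-PAGE and immunoblotting. Across independent harvests, she should measure how the signal divides among monomer, distinct oligomer bands, and larger species, including those at the top.

She also needs lysate and exosomes from cells whose Ure2 is entirely soluble. The lysate should show no multimers, which lets her tune the dose for Ure2. The exosomes may still smear, showing how much smearing can occur without aggregates.

Different patterns would keep cargo size among the explanations, without proving causation. Similar patterns, together with an activity gap that persists at equal particle numbers, would make surface proteomics easier to justify.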